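"It still binds, so it's undamaged" is a hasty verdict on a protein fragment purified by unfolding. Its main binding motif can hold on while a second largely stops engaging, possibly because the structure that aligned them is gone.

"It's silent, so it's dead" is equally hasty. A mutant gene activator can fail on an isolated DNA repeat yet work on the complete promoter, where other proteins possibly assist. In both cases, a reduced system preserves some functions and conceals others.

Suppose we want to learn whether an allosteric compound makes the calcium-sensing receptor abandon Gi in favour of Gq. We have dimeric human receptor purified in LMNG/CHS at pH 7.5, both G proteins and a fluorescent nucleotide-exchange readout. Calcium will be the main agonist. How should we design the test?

Notice that the receptor has been separated from the material that normally helps to shape it. When such help goes, the interactions most reliant on it fail first.

| Case | Removed | Still works | Hidden |
|---|---|---|---|
| Fragment | Local structure, possibly | Main motif | Second motif |
| Activator | Flanking DNA | Unmutated control | Mutant's activity |
| Receptor | Bilayer | Perhaps Gq | Perhaps Gi |

These rows share a pattern, not necessarily a mechanism. The risk is that we credit the compound with an exclusion that requires detergent.

The related receptor mGlu5 can lose Gs coupling with one ligand pair in LMNG/CHS, despite otherwise sound responses, and lipid restores it. Whether our receptor behaves similarly needs checking. Measure both G proteins at baseline, with activating calcium, with compound and with both. Repeat in lipid, trying 12% bicelles of DMPC:CHAPSO at 2.8:1, and judge responses against the baseline in those bicelles. True ligand-directed exclusion should persist there and in cells. If Gi activation returns, report that its loss depends on the environment.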